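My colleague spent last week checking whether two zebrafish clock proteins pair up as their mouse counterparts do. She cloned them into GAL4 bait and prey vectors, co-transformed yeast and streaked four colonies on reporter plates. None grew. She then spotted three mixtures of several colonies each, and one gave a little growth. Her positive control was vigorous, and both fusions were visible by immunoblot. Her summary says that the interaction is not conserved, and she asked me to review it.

These plates leave conservation undecided. The design assumes that every colony carrying both plasmids behaves the same, yet an authentic interaction can drive the reporters in as few as 5–20% of them. The probability of drawing no responder is (1 − p)^n, where p is that fraction and n is the number picked. Four picks come up empty 41% of the time at 20%, and 81% of the time at 5%.

The mixtures do not rescue the test. Some may contain a responder while others contain none, so demanding consistent growth can reject a true partner. A vigorous control and good expression say nothing about this pair's responding fraction.

I recommend the following repeat.

1. Take 100 well-separated colonies from plates without tryptophan and leucine, and keep each one apart. This is the change that matters most.
2. Take another 100 for each fusion paired with the opposite empty vector, to establish the background rate.
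3. Transfer a little of every colony to a numbered position on X-α-Gal plates that also omit histidine and adenine. Duplicate it on the original medium to check viability.
4. Incubate for three to five days and score in one sitting. Report patches showing both growth and blue color as a fraction of viable colonies.
5. Test that fraction against each control with Fisher's exact test, and extend the sample if the outcome is marginal.
6. Transform again independently. A recurring excess supports interaction even when responders are a small minority. If none responds, write "not detected" and give the approximate 95% upper bound of 3/n.

Support for this behavior comes from very limited material, and these fish proteins may not share it. The repeat will check that directly. A low-frequency positive should be followed by a pull-down with bacterially expressed proteins, and should not be taken as proof that the fish proteins bind more weakly.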